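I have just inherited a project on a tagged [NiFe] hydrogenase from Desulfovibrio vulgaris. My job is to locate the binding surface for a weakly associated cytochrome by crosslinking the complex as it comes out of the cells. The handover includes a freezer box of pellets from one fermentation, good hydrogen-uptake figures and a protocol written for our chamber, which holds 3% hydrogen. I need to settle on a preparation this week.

The usual choice would be to stay in the chamber and trust the activity, but that selects for healthy cofactors without telling me whether the cytochrome is attached. Hydrogen feeds electrons into this enzyme, and a reduced complex might bind its partner differently. I know that E. coli formate hydrogenlyase keeps its hydrogenase activity under hydrogen while shedding FdhF, and holds on to some FdhF in air. That is only one enzyme, with no proven mechanism, so I need to check mine.

I will halve a pellet and run chamber and bench purifications with the same lysis and the same HEPES buffer, since Tris would consume my amine-reactive crosslinker. After gel filtration, I will confirm the co-eluting cytochrome by mass spectrometry and compare its amount per tagged subunit. That ratio will decide where the other pellets go.

If the bench sample retains more, I will crosslink in air too, even if activity collapses. I will report air-exposed contacts, distrust links near the possibly damaged active site, and keep anaerobic protein for rate measurements.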